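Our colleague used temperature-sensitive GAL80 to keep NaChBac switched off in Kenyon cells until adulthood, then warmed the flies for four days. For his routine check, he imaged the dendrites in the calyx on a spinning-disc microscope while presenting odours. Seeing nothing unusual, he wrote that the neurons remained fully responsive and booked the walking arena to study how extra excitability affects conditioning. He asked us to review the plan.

The calyx images cannot support his conclusion. After four days of NaChBac expression, dendritic calcium can be back at control levels in cells that hardly spike. Moving to the axons would not help, because they recover too. Slow depolarisations and local compensation probably sustain the influx, though that explanation is inferred.

He chiefly needs spike counts from flies at the stage when they would enter the arena.

1. Check first that warmed flies walk enough for the assay. If they do not, consider auxin induction with 10 mM in food, and validate under that schedule.
2. After the full induction, obtain in vivo whole-cell recordings from roughly ten somata per group. Controls should lack NaChBac and undergo the same treatment.
3. Keep cells near −60 mV in current clamp. Give one-second injections from −40 to +100 pA in 10 pA increments, adjusting until controls fire dependably.
4. Compare firing at each current, maximum rate and input resistance. Inspect the traces, since somatic spikes are small. Accept only brief, sharp events, and tally plateaus exceeding 100 ms separately.
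5. Verify the channel in voltage clamp with steps from −100 mV up to +30 mV. Smooth with a 50 ms moving median, subtract the current in the final 100 ms, and measure the inward peak within the first 100 ms. Expect a few hundred picoamps, and almost none in controls. Analyse with and without recordings below 0.8 GΩ, which can conceal it.
6. For support, or if patching is unavailable, image somatic odour responses and average ΔF/F over every cell without a threshold.

Only extra spikes at matched current would justify calling these cells hyperexcitable. A deficit means suppression, and unchanged input resistance would argue against leaky recordings. He should then choose and validate another tool, since a two-day induction also suppresses firing. Adult-only spike loss is established only with auxin, which is another reason to record from his warmed flies.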